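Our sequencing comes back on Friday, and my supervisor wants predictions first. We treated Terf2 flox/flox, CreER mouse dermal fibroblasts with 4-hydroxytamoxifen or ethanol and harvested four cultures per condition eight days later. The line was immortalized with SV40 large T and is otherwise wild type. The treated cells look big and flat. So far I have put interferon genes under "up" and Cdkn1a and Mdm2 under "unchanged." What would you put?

Move Cdkn1a to "clearly up," possibly among your top hits, and Mdm2 to "up, size uncertain." Expect growth to stop too. Large T inhibits p53 but leaves it present, and prolonged uncapping probably activates enough to drive transcription.

On Friday, rank the genes and test for Hallmark p53 enrichment before attributing anything to inactive p53. Check that Mdm2 and Gdf15 agree, because Cdkn1a can rise by other routes. The evidence is limited and supports only a direction, so measure the size by qPCR against your ethanol controls.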